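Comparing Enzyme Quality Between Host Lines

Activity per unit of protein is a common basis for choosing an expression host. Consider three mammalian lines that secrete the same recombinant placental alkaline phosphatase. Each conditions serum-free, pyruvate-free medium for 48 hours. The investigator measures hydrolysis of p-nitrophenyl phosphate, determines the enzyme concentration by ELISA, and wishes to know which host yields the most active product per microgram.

Dividing activity by antigen can mislead when an enzyme is inactivated after secretion but still binds antibody. Myeloperoxidase is a case in point. Its heme reacts with hydrogen peroxide generated in culture, causing irreversible losses that vary between lines. It must therefore be protected with catalase during conditioning, then captured and washed before assay.

The enzyme here, however, is a phosphatase. It has no heme and does not turn over peroxide, so that route to inactivation is absent. There is no reason to add catalase, and the usual calculation applies.

Measure initial rates at the same temperature, pH and substrate concentration for all three samples. Subtract the rate given by medium from the corresponding untransfected host, and confirm that the corrected rate scales with dilution. Convert it to units per milliliter, then divide by the ELISA concentration in micrograms per milliliter to obtain units per microgram. Use the same reference enzyme throughout, and compare independent cultures. A reproducible difference can be read as a difference in the specific activity of the hosts' products.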